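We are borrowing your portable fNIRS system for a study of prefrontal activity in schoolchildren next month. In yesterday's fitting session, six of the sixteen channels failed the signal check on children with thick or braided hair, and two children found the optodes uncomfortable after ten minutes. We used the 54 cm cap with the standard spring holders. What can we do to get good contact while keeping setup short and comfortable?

Hair trapped under the optodes is the likeliest cause, followed by cap fit and spring pressure.

- Part the hair with a cotton swab until you see scalp, watching the live signal. Start with optodes shared by several failed channels.
- Measure each head, as many schoolchildren need a 52 cm cap and braids may need 56 cm. If gentle pressure restores the signal, improve the fit there.
- Use softer springs, if available, on the forehead and support the cables. Deep marks mean too much pressure.

Work along existing partings in braids, and offer families appointments between restylings. If dimming the room helps, add a loose, dark overcap.

Retry this before the study, limiting setup to ten minutes. If contact remains poor, prioritise forehead channels so those children can still participate.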